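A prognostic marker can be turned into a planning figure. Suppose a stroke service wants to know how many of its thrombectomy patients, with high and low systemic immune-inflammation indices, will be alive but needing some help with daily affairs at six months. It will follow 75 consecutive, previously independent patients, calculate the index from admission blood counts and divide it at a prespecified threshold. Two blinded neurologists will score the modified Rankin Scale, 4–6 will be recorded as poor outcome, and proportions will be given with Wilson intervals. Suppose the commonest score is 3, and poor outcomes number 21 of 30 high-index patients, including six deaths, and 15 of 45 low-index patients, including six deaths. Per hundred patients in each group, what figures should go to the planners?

Let's put what the planners want beside what we recorded. They want survivors who need some help, whereas our poor outcome covers Rankin scores of 4–6. That gives 70 per hundred in the high-index group and 33 in the low-index group, but it includes the dead. Removing six deaths from each leaves 15 of 30 and 9 of 45, or 50 and 20 per hundred.

Now we check the other boundary. A score of 3 means that someone requires some help but can walk unassisted. Those patients belong in the planning figure, yet we have counted them among the good outcomes. We need scores of 3–5, and our subtraction gives only 4–5.

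Could the omission be small? There are twelve deaths, so if 3 is the commonest score, at least thirteen patients have it. Overall, at least 37 of 75 therefore need help, about 49 per hundred, against the 32 we get from scores of 4–5. Nor can we assume that including deaths cancels omitting the threes. Deaths run at 20 and 13 per hundred, while the threes are hidden among nine high-index and thirty low-index patients, in unknown proportions.

We can still set bounds. The high-index group has between zero and nine threes, so 15 to 24 of its 30 patients need help. The low-index group must have at least four and could have thirty, so 13 to 39 of its 45 do. That is 50–80 against about 29–87 per hundred, before sampling uncertainty, and we cannot even say which group needs more help.

We therefore cannot send a single figure for either group from this summary. We should return to the neurologists' scores, count the threes, and report 100 × (15 + high-index threes)/30 and 100 × (9 + low-index threes)/45, each with its Wilson interval. The figures of 50 and 20 should go out only if labelled as survivors with moderately severe or severe disability.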